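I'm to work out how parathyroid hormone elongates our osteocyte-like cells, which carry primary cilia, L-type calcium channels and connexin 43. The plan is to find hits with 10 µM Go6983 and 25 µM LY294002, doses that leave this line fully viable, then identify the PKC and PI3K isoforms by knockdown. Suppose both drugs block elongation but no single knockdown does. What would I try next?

Most people would ask whether the drugs kill the cells, but viability at these doses answers that. What bothers me is that the whole isoform hunt rests on one compound per family. If a compound alters another input to the response, its named target takes the blame. I remember that BES, used to shut down methane-producing microbes, can itself boost methane in oxygenated lake water, possibly via photosynthetic bacteria, so only its net effect is known.

My extra input could be L-type channels, which both drugs reportedly affect. I could spend months on double knockdowns, assuming redundancy, when both hits probably share one off-target.

More replicates, viability stains or phosphorylation blots wouldn't reveal that. I'll first try unrelated inhibitors: a PKC-zeta pseudosubstrate, and wortmannin at up to 1 µM, topped up and checked against phospho-Akt. I'll see whether activating PKC with PMA suffices, and test nifedipine and diltiazem separately. If only those channel blockers stop elongation, I'll leave both kinases unassigned and make the channel my next knockdown.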